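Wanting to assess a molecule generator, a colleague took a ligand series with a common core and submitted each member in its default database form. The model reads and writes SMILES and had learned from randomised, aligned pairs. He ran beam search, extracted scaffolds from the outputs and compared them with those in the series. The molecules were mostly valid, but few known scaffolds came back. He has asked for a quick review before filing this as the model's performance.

**Review**

The score may understate the model, because nobody chose which part of each ligand came first. Partners in an aligned pair commonly share an opening, and the decoder works from left to right. The likely result is a habit of reproducing early atoms and experimenting with later ones. Database strings often lead with a substituent, whereas recovering this series requires the core to stay put.

The essential revision is to lead with the core. He should express it as a substructure query, shuffle each ligand many times with RDKit's RenumberAtoms, and write each version with canonical=False. Matching the query on each version and consulting _smilesAtomOutputOrder will show which strings list the core atoms first. Simply setting a root inside the core will not ensure this, as traversal can exit early. One qualifying string per ligand is enough. Failing an uninterrupted core, he should use the string that completes it soonest.

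Next he should try multinomial sampling at temperature 1.2, rejecting partial strings with no valid completion and collecting thousands of outputs per ligand. Beam search can look better on canonical inputs yet fall behind after reordering. If he can modify decoding and the core must stay fixed, supplying its opening tokens as a prefix should add a little more. That prefix must not lock in a substituent or shut a position of interest.

For scoring, he should count the distinct known Bemis–Murcko scaffolds each input recovers and divide by the total known, removing its own scaffold from numerator and denominator. The mean and the pooled recovery belong in separate columns.

This advice rests on sparse evidence, and would not apply had training used only canonical strings. A small subset can settle it here: he should run canonical, randomly rooted, core-first and prefix-forced inputs with both decoders at his working budget, and confirm that retention of the core rises along with recall.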